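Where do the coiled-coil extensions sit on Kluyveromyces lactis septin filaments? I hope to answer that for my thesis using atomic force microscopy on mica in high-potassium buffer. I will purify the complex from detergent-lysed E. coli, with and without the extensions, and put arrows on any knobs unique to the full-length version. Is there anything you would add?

I would add a lipid assay, because cutting off an extension also discards whatever it binds. Periodic dots that need particular extensions are known in one bacterially expressed yeast septin complex. They occasionally coalesce and are more likely E. coli lipid than coiled coils, though that is unsettled. Your species needs its own test.

Make chloroform and methanol extracts from equal quantities of knobbed and smooth complex. Compare them by thin-layer chromatography with buffer alone, phospholipid standards and your lysis detergent. Work out the knobs' possible lipid content from their dimensions and abundance, and take a sample spiked with no more than that through the same extraction.

Empty sample lanes with a visible spike favour protein, and no cleanup is needed. Lipid or detergent means carry-over. You could then attempt a CHAPS wash of immobilized complex, which may or may not succeed. Remove the CHAPS, check that the subunits remain together, and see whether the knobs vanish and added lipid restores them.

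Until then, label your arrows "extension-dependent features".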